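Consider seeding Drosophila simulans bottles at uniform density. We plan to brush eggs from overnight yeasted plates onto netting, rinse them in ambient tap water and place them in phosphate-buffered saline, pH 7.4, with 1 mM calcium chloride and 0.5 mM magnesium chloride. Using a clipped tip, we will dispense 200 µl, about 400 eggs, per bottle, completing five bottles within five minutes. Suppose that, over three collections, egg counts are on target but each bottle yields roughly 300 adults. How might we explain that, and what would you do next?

Let's start with the arithmetic: 300 adults from 400 eggs is 75% survival. Some eggs are unfertilized, some embryos fail, and some larvae and pupae die. If roughly 85% hatch and 88% of those reach adulthood, we get our 300, and both figures are ordinary for Drosophila simulans.

Could the handling be responsible? To explain the gap, it would have to kill up to a quarter of the eggs. These eggs retain their chorion and waxy waterproof layer, so a tap-water rinse and five minutes in saline should cause little osmotic or oxygen stress. Settling could make the doses uneven, but our counts are on target. Crowding is also an unlikely major cause, since 400 eggs is a moderate load for a normally filled bottle.

We should read this as normal egg-to-adult attrition, with consistent yields showing that the seeding works. We can keep the method and, if we need 400 adults, seed about 530 eggs, checking that survival holds at that density. If we want to locate the losses, we can score hatching after 36 to 48 hours in 100 dispensed and 100 unwashed eggs, then compare pupal and adult counts.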